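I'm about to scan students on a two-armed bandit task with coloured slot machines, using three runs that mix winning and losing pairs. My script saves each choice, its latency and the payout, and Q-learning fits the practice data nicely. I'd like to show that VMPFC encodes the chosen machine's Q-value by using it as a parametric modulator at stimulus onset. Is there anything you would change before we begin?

Yes, record confidence, because it climbs with chosen value and could produce the same VMPFC effect. After each pull, before the payout, have students estimate their chance of having picked the better machine, from 50% to 100%. Z-score this rating and the Q-value within student and run, pooling winning and losing pairs. Enter both as onset modulators in one GLM, without serial orthogonalisation. Within an independent VMPFC mask, test each coefficient and their paired difference. Only a surviving Q-value effect supports value coding beyond confidence, although losing it wouldn't rule value signals out.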